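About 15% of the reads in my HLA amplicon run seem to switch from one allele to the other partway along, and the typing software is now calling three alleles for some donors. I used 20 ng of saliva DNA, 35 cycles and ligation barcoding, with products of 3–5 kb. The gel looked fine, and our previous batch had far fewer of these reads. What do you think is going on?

These are most likely PCR chimeras. In late cycles, unfinished strands anneal to the other allele and get extended, producing hybrids of normal length that a gel won't reveal.

The change between batches could have a few causes:

- The reactions may have plateaued earlier, because saliva varies widely in human DNA content. Cutting to 26–28 cycles is the main fix.
- The DNA may be more fragmented or inhibited, leaving more unfinished strands. Check its size, and bead-clean or re-extract poor samples.
- Extension may be less complete with a different enzyme lot, cycler or program. Use fresh long-range mix and allow about a minute per kb.

First check the read lengths. Normal-length reads that switch within the gene fit PCR chimeras, whereas double-length reads with internal primers or adapters indicate ligation or read-splitting artefacts, which you can filter out.

Then run two affected donors and one good DNA from the previous batch at 25, 28 and 35 cycles, and sequence them. Choose the lowest count that gives enough material, pooling replicate tubes if needed. If only the new samples remain bad, suspect their DNA.

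The third allele should be a mosaic of the other two. If it carries variants found in neither, look for contamination or a co-amplified paralogue. Either way, retype those donors from fresh PCRs before reporting them.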